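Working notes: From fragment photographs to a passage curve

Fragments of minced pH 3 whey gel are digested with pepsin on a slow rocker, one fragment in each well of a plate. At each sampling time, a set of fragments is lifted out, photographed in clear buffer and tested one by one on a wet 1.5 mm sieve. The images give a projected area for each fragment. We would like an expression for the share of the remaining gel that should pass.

Size each fragment individually, straight from the existing photographs. An image predicts passage when it shows the same object that reaches the sieve. Sticky whey mince tumbled in a shared tube breaks that condition, because it forms clumps that dilution hides, and it must first be photographed undisturbed. Here each fragment has its own well and is sieved alone, so it has nothing to clump with.

The ordinary derivation therefore holds. A circle of diameter d has area A = πd²/4, so a fragment's equivalent diameter is d = 2√(A/π). A compact fragment should pass when d is below 1.5 mm. If fragments have similar shapes and densities, each one's mass is proportional to d³. The expected share of remaining gel that passes is then Σd³ for fragments below 1.5 mm, divided by Σd³ for all fragments.

Calculate this at each sampling time and compare it with the sieve outcomes. Expect some disagreement near the cutoff, where shape and softness matter. A second set of photographs in undisturbed digest would add nothing about clumping.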